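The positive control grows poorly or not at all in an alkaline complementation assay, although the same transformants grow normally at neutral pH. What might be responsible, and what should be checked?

The likeliest cause is that the conditions are harsher than the control can rescue. In antiporter-deficient E. coli, a few tenths of a pH unit can separate full growth from none, and sodium becomes much more toxic as pH rises. Measure the pH of the complete medium at growth temperature, and look for unintended sodium from NaOH or buffer salts. Then test control and vector from pH 7.5 to 8.5 in quarter-unit steps at two or three salt concentrations, allowing a full 24 hours. If you raised the pH to suppress vector in a K+/H+ assay, try pH 8.0 without added KCl instead, since added potassium can help the host tolerate alkali.

Next, consider whether the control suits the assay. NhaA is a good choice for sodium at alkaline pH, whereas NhaB is much less effective there, and neither is a potassium control.

Expression may also be wrong, as growth at neutral pH does not require a working transporter. Too little fails to complement, while too much membrane protein harms stressed cells. Titrate the inducer, sequence the plasmid and blot the membranes if the protein is tagged.

Finally, the buffer or sudden shift may be inhibitory. Concentrated Tris is a common offender, so compare another buffer, such as TAPS, and inoculate with exponential cells grown at pH 7.5.

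Run the pH and salt grid first. If the control beats vector under milder conditions, use those. If it never does, concentrate on the construct and check its activity in everted vesicles.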